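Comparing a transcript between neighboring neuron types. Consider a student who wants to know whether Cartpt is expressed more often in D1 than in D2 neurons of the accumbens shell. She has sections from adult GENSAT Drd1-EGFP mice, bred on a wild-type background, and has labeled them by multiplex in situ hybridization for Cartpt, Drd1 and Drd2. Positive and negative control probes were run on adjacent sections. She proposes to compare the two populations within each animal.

The usual approach is to compare neighboring populations directly, and its weakness is that it cannot reveal a loss that both share. That matters when GENSAT Drd1-Cre is used to delete a floxed gene. Most shell D2 neurons can then lose the mRNA too, so each population must be judged against Cre-negative tissue, with a germline null defining background.

This student's mice carry a fluorescent reporter. They have neither Cre nor a floxed allele, and nothing has been excised from the gene at any age. Her D2 neurons are simply one of the two populations she wishes to describe. The within-animal comparison is therefore appropriate, and it has the advantage that both cell types undergo identical fixation and staining.

She should confirm RNA quality with the positive control, set a detection threshold using the negative control, and classify cells by Drd1 and Drd2 before viewing the target channel. She then calculates the Cartpt-positive fraction of each type in each mouse and reports the mean paired difference with its confidence interval, treating the mouse as the replicate.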